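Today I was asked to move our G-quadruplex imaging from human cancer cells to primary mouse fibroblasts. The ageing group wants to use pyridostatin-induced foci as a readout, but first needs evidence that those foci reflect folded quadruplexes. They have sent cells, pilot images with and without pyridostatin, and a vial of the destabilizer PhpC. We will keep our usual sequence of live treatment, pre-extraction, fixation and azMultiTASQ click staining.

I should measure the pyridostatin response twice, once over vehicle and once over PhpC alone, and ask whether the second rise is smaller. Under this protocol, PhpC can push counts up by itself, to around one and a half times control in nuclei and four or five times in cytoplasm. If I simply set the combination beside pyridostatin alone, those extra foci could make real suppression look like failure. The rise is unexplained and supported by little evidence, so I must find out whether fibroblasts show it.

First, I will titrate pyridostatin, starting at 2 µM, and take the lowest subtoxic dose that reliably adds foci. PhpC binds weakly, so it has the best chance when it goes in first and faces little ligand.

Each independent culture will then supply vehicle (V), pyridostatin (L), PhpC (P) and combined (PL) coverslips. PhpC goes on at 20 µM, pyridostatin follows after one hour, and incubation continues for four more. After pre-extraction and fixation, I will apply 20 µM probe for an hour and click on the dye.

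I will score nucleus and cytoplasm separately, leave out nucleoli, and lock the thresholds within each experiment. Where untreated cytoplasm is too dim to segment, I will trace the cells by hand.

From each experiment's means, I will calculate R = (PL/P)/(L/V), and then test log R against zero across experiments. I need L/V clearly above one and R below one. A nonsignificant gap between PL and P would not be enough. Because a high baseline can lower R on its own, I will also report P/V, check that PL − P falls short of L − V, and inspect crowded cells for merged spots.

Finally, I will seek confirmation with γH2AX in the same four conditions, which may take about 10 µM pyridostatin.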